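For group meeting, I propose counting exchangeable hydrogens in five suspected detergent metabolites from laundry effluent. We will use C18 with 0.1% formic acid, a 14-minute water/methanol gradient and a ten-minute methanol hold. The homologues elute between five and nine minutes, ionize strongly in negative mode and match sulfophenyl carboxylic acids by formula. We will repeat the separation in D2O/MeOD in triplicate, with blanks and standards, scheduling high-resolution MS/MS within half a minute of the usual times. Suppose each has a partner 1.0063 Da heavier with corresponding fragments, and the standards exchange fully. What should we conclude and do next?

A sulfophenyl carboxylic acid has two exchangeable hydrogens, one on each acid group. We lose one in making the singly charged anion, leaving one deuterium and a shift of 1.0063 Da. So the supposed result is just what these structures predict, provided we remember that the count for the neutral molecule is two.

Could we be looking at carbon-13 instead? That would add 1.0034 Da, about 3 mDa less, which accurate mass should distinguish at these sizes, and it would be a minor peak already present in ordinary solvent. Could back-exchange be hiding another site? Ordinary formic acid at 0.1% contributes very little hydrogen to the solvent pool, and fully exchanged standards show that the label survives the column and source. Exchange at carbon is unlikely during a few minutes in mild acid. Deuterated solvents might move the peaks outside our half-minute windows, but that would make partners go missing, and here we have all five with corresponding fragments. The blanks cover carryover, and the long methanol hold helps clear any parent surfactant, so we have little reason to alter the method.

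The remaining limit is what a count can tell us. It argues against isomers with no exchangeable hydrogen left in the anion, or with several, but it cannot locate the phenyl group along the chain or by itself exclude a hydroxy ketone. Formula, fragmentation and an orderly homologous series together make the carboxylic acids much the likelier reading.

We should run the experiment as proposed and, given that result, report five probable sulfophenyl carboxylic acids, each with two exchangeable hydrogens in the neutral molecule and its positional isomer unassigned. That is enough to take the assignments to group meeting without further exchange work.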